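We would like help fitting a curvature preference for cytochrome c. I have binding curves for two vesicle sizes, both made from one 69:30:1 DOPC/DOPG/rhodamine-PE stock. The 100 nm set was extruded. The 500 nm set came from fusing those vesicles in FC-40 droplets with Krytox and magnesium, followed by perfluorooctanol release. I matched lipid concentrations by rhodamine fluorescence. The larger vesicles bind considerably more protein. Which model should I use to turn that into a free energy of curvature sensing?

Hold off on fitting, because your samples probably differ in charge as well as size. Extrusion preserves the stock ratio, whereas the droplet route favors DOPG about threefold over DOPC and dye. Your large vesicles could exceed 50% DOPG. Matching fluorescence also puts roughly three times as much DOPG in those tubes. Either effect could increase cytochrome c binding.

1. Measure the stock and large vesicles by LC-MS with internal standards. Calculate rᵢ as each lipid's final/initial standardized signal divided by DOPG's.
2. Remake the large vesicles from fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where t is your intended composition. A threefold preference implies 12.5% starting DOPG.
3. This compensation has not been validated, so also try 9% and 16%, check yield, and confirm each product by LC-MS.
4. Match concentrations by quantitative lipid analysis and repeat the titrations.

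Alternatively, extrude small vesicles at the large ones' measured composition. Either way, compare zeta potentials in one buffer, remembering that leftover Krytox or magnesium could contribute. Consider a curvature model only if the binding difference survives.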